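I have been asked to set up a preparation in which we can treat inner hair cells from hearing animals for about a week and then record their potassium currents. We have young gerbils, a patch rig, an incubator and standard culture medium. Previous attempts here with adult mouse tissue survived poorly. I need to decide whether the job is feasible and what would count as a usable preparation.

The mouse failures need not stop me. Apical inner hair cells from gerbils aged 18–24 days stay recordable for eight days or more.

My real worry is what they become. Our medium's millimolar calcium will shut most resting transducer channels, and without that depolarisation I should expect no fast BK current after about day 5. The immature rectifier I_K1 will return too, at around 100 pA by day 8. A good resting potential could hide all this.

So I will add roughly 2.2 mM HEDTA and check that free calcium is near 40 µM, as in endolymph. More transducer current should mean more surviving BK current. Using 40 mM potassium would help less.

To judge success, I will step from −84 mV to about −25 mV and read BK current at 0.7–1 ms. Then I will hyperpolarise from −64 mV and look for activating I_K1, keeping very negative voltages out of my leak fit.

These expectations come from few cells, so I need fresh tissue and equally aged untreated cultures alongside every treatment.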